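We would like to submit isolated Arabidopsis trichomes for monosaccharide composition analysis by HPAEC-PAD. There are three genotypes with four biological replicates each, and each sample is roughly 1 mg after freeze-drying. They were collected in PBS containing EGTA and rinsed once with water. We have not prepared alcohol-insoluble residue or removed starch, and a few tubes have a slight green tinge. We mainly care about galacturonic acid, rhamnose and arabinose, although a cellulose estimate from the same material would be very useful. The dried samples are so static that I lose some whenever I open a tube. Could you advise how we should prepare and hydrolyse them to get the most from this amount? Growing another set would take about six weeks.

One milligram should be enough for both measurements. I would wash each sample, hydrolyse it with TFA for matrix sugars, and use the residue for cellulose. Run the whole procedure first on spare wild-type trichomes or 1 mg of leaf wall material.

1. Keep the tubes closed until you have spun them and discharged them with an antistatic gun or ioniser. Add 70% ethanol immediately, and transfer the material wet into preweighed screw-cap tubes suitable for hot acid.
2. Wash twice with 1 mL of 70% ethanol, once with 1:1 chloroform:methanol and once with acetone, repeating if still green. Leave a little liquid behind each time to protect the pellet. Dry and reweigh on a microbalance, since buffer salts may have inflated the original weight.
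3. Skip destarching unless iodine shows starch in a few fragments from the green tubes. Starch mainly inflates TFA-released glucose and barely affects your target sugars. Pick out any visible leaf pieces, which bring their own pectin.
4. Hydrolyse in 300 µL of 2 M TFA at 121 °C for one hour. Cool, spin, collect the supernatant and add two water rinses of the pellet to it. Dry this, redissolve in 500 µL of water and filter. Try a 1:10 dilution first, and freeze the rest.
5. Dry the pellet and add 50 µL of 72% sulfuric acid for one hour at room temperature. Add 1.4 mL of water, heat at 121 °C for one hour, then dilute and measure glucose as your cellulose estimate.
6. Take a blank and sugar standards through both hydrolyses to correct for losses.

TFA underestimates galacturonic acid, so treat those values as comparative. If absolute amounts matter, use methanolysis before TFA, which releases it more completely. EGTA may also have extracted some pectin during isolation, so compare only identically collected samples.

Report both mol% and µg per mg of residue, as mol% survives unreliable weighing. I would also sow a backup set now.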